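A hasty reader of a fly ovary image would conclude that cells without fluorescent reporter have escaped gene silencing. With the driver c587, however, dark cap cells can lose the targeted protein too. Probably a little driver activity suffices for silencing, while visible fluorescence takes more.

Enzymes that activate amino acids can be misjudged as well. An isotope exchange screen needs their reaction to reverse, and a functional enzyme can register nothing, probably because it works almost entirely forwards. Each test sets a hurdle that the activity itself need not clear.

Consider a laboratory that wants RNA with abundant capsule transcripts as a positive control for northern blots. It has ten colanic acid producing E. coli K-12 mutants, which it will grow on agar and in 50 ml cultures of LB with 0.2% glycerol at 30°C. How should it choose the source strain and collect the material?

The easy choice, by appearance, sets such a hurdle, and candidates that miss it are passed over regardless of their activity. Transcription corresponds to silencing or enzyme action, and conspicuous slime to fluorescence or exchanged label. The richest RNA source could therefore be rejected.

Mucoidy cannot rank capsule expression, probably because it chiefly shows polymer that has been shed. A modest-looking strain may contain far more transcript. Unlike the fly and enzyme cases, the problem extends to collection, since anchored capsule can hold cells in suspension. Spin 1 ml of each culture at 3,300 × g for 10 minutes, and lyse whole culture wherever cloudiness remains. Measure wza by RT-qPCR against 16S rRNA in exponential and stationary phases, then prepare the control from the strain and phase that score highest.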